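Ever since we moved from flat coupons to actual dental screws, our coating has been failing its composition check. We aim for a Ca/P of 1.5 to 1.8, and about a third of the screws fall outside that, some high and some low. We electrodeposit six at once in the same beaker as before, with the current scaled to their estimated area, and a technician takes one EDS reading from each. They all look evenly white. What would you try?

I'd fix the measurement before touching the bath. Failures in both directions are what you would expect from single EDS readings on threads. In order of likelihood:

1. Thread geometry is skewing the readings. Slopes change how much phosphorus signal is absorbed on its way to the detector. Average at least five small areas on a flat or on crests with a clear view of the detector, keeping orientation and voltage fixed.

2. The coating varies along each screw. Crests and tips draw more current, while roots get less fresh solution, and both can still look white. Use gentle, consistent stirring, then try lower or pulsed current. Check your area estimate against the CAD model too.

3. The six screws share current unequally. Space them evenly inside a surrounding anode, check every contact and record positions. If failures follow position, coat a few singly to confirm.

Start with three failed and three passing screws. Read one site on each, rotate the stage 180 degrees and read that same site again. If the ratio moves enough to change the verdict, the test is at fault.

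If scatter persists, strip individual screws in dilute nitric acid for ICP-OES, which is independent of shape. If those ratios are in range, use ICP for batch acceptance and SEM for coverage.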